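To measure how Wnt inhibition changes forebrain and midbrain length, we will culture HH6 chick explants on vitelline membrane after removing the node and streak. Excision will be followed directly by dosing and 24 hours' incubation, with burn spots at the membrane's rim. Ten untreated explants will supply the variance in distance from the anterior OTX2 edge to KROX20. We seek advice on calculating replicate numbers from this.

Review: The calculation assumes that every specimen keeps a comparable axis. When severed parts grow with room to move, distances between landmarks also record how those parts happened to fold.

Here the neural halves will often collide and project backwards into the open slot, fragmenting OTX2 and placing it behind KROX20. Your distance could even change sign. The pilot would probably inflate the sample size, and no number of replicates would turn that measurement into brain length.

Estimate variance only after preventing this mechanical inversion. Clear the fluid and yolk, press the two sides gently into contact, and encircle each explant closely with burns at about 250°C. Find a spacing from the tissue that maintains contact without scorching. Then run the ten controls, confirm healed midlines with OTX2 anterior, and base your numbers on those.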